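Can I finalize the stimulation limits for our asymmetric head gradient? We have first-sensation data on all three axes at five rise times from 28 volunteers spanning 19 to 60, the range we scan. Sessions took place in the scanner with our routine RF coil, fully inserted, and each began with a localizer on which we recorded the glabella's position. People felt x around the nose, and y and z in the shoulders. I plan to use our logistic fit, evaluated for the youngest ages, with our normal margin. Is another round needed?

Go ahead and set the limits from the fit you have. Another round would be warranted if the face-stimulating x axis had been characterized only on a bench, with head position unverified, or in people older than your participants. Its threshold can rise by around 20 mT/m per centimeter of footward displacement, and it also rises with age. Such data can therefore give an overly generous x limit even when y and z transfer reasonably well.

Your measurements were made in the scanner, at an imaged, fully inserted position, in the population you serve. They already describe the conditions of use, so there is no transfer error to allow for.

For each axis and rise time, read off the amplitude at which the fitted probability is one half, keeping anyone who felt nothing at maximum output in the fit. Half of people feel that amplitude, so apply your normal margin as planned. An extra reduction on x borrowed from somebody else's coil would only cost you performance.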